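How does something real vanish from a careful count? Biologists track cell clones by sequencing the DNA beside an inserted vector, often discarding reads that match the reference genome imperfectly. All of one clone's reads can fail together, possibly because its DNA differs there, and the largest clone disappears.

Fisheries analysts end a trip whenever a boat reports a position inside port. But transmitters can go quiet near harbour, so genuine visits are missed and two trips become one. Both rules demand a sign that some true cases never show.

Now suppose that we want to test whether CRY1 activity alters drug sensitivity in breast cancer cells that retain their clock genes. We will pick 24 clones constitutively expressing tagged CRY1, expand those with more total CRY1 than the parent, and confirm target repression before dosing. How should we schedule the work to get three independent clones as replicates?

Look at what precedes the schedule: one expected sign decides who gets examined. Any class of successes without that sign will be lost wholesale.

Extra protein is our in-port signal, and a working clone can be our silent boat. That is a particular fact about CRY1, though the evidence is thin. It represses its own gene and those of the PER proteins that protect it, which is probably why total protein can fall below parental while its mRNA is up tenfold and its targets are repressed. We could spend months replacing good clones, and end with unrepresentative replicates.

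So never require increased total CRY1, even in the first round. Book a tag blot for all 24, and keep every clone with full-length protein, however faint. Then allow time to measure the target transcript DBP in all of those, against parental and empty-vector cells. Schedule dosing once three clones repress it reproducibly, beyond the variation among controls.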